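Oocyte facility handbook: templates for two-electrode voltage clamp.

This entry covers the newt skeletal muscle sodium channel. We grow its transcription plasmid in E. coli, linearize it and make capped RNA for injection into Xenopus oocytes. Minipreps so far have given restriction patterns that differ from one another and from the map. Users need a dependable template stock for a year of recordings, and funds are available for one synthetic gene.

The usual purchase is a gene optimized for the expression host. However, that software aims at protein yield and may leave the plasmid just as unstable. Spend the money on making the DNA different.

1. Sequence PCR products straight from newt cDNA, since bacterial clones may give a corrupted reference.
2. Replace each codon with its most dissimilar synonym. This matters most, because it can disrupt troublesome features without your having to locate them.
3. Edit out repeats, promoter-like motifs, GC extremes and clusters of rare codons, which recoding can introduce.
4. Divide the bases matching the native gene by the coding length, and favor the lowest practical value. No safe cutoff is known.
5. Verify that the protein is unchanged, and decline automatic optimization, which would overwrite your choices.
6. Regrow, digest and fully sequence the plasmid. Support for this remedy is limited to frog channels, so your stock needs its own proof.
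7. Compare injected oocytes with water-injected controls, because an intact template can still express weakly.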